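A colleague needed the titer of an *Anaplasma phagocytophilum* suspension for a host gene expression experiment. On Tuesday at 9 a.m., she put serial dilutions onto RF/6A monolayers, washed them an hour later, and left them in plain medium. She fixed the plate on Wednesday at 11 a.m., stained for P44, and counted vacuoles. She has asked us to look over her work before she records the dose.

Her titer is probably around fourfold too low. Vacuoles start discharging bacteria at about 18 h, so her 26 h plate has lost original vacuoles and acquired small secondary ones. She should repeat the assay with fresh inoculum, add chloramphenicol to 105 µM in every well at 16 h, and keep it there until fixation at 24–26 h. The drug stops the bacterial protein synthesis needed for release, so each vacuole still represents one infectious unit. Multiplying her existing result by four would be unreliable, because the shortfall is only approximate.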